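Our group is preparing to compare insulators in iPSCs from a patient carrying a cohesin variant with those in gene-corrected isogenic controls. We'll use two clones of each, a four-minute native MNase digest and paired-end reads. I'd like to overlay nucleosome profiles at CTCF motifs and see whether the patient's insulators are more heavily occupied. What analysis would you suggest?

A taller central peak wouldn't by itself mean more nucleosomes. CTCF sites can yield fragments near 122–137 bp, partly inside the conventional 130–200 bp window, although only averages from one iPSC line and its neural progenitors support those numbers. Whether that's CTCF or a fragile nucleosome remains unsettled, with mixed results across labs.

Check each clone's fragment lengths against motif position. If the classes overlap, overlay flanks using about 162–188 bp and compare centers separately, because that selection risks hiding fragile nucleosomes. Hold any occupancy or CTCF-loss claim until you have H3 and CTCF ChIP from matched patient and control cultures.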